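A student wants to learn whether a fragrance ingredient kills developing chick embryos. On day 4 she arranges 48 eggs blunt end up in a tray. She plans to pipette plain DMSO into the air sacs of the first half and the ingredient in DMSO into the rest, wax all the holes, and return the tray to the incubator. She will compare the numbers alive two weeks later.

**Question 1. Which change to her plan matters most?**

She should finish each egg individually by injecting it, waxing it and laying it sideways within seconds. Only then should she begin another. Incubation must also continue horizontally. Even a few minutes upright after dosing has been linked to extra deaths, probably because the floating embryo sits directly under the pool of DMSO.

**Question 2. Why would her solvent controls fail to correct for the problem?**

They are injected first, so they wait longest at the bench. Extra control deaths could hide real toxicity, while reversing the order could make a harmless ingredient look toxic. Interleaving treatments spreads the risk evenly, but she must still remove the wait to protect the embryos.

**Question 3. How certain is this, and what can she check?**

It is a laboratory observation with an unconfirmed size and mechanism, and it may not hold for older embryos, other solvents or yolk injection. She can practise on vehicle-only eggs, lay them down promptly and candle them beside uninjected eggs over the following days.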